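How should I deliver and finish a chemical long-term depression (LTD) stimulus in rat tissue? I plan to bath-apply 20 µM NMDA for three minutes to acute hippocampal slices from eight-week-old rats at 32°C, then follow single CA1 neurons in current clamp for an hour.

Best answer: Your stimulus has to stop on time, yet it soaks into tissue and produces a response that favours further response. Such a stimulus can outlast its delivery, because even a dwindling remnant may keep things going.

Here, leftover NMDA would act on receptors that depolarization has freed from magnesium block. That is probably why, in young adult mouse slices, your dose followed by plain washout leaves some neurons permanently depolarized. I would suspect the same in rats, costing you cells and leaving an unusually resistant sample.

Borrow the mouse remedy, which still permits LTD. Use artificial cerebrospinal fluid containing 1.3 mM magnesium and 1 mM ascorbate. After the three minutes, switch straight to a primed line of the antagonist APV, at 100 µM for five minutes, then resume normal perfusion. In a rat pilot, count cells that fail to repolarize and confirm that depression develops against controls given APV alone.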